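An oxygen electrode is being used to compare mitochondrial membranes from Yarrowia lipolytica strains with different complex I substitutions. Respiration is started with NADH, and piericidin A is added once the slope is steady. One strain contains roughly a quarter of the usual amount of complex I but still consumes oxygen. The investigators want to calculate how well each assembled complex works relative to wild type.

Oxygen consumption counts electrons regardless of where they enter the respiratory chain. In these membranes, NADH feeds both complex I and the piericidin-insensitive alternative dehydrogenase NDH2. Let q be relative complex I content and a its activity per unit content. The rate per milligram is then:

R = qa + NDH2 contribution + background

Dividing by q gives:

R/q = a + (NDH2 contribution + background)/q

At one-quarter content, both unwanted terms quadruple, even if a is zero. Each needs its own remedy.

First, replace NADH with 200 µM deamino-NADH, which complex I accepts and NDH2 essentially does not. Permeabilize the membranes with alamethicin and record slopes before and after 1 µM piericidin. Simply subtracting inhibited NADH rates could discard the activity of a truly resistant variant. Purification is no guarantee either, because NDH2 can persist through nickel-affinity and size-exclusion columns.

Second, estimate background from inhibited wild type with deamino-NADH on your own electrode. Calculate a = (R − background)/q only when R clearly exceeds that baseline. Otherwise, report no detectable activity and state content separately.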